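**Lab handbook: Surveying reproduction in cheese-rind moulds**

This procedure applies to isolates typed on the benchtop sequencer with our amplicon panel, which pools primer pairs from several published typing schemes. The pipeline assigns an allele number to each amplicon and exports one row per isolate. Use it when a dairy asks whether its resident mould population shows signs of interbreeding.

1. Locate every amplicon on the assembly, because separately named targets may cover the same DNA.
2. Group nested, overlapping or adjacent amplicons. They are co-inherited even under random mating, so counting them separately inflates the association index r̄d and mimics clonality.
3. Retain the most reliably called amplicon in each group, so that each region counts once.
4. Reassign genotypes and then clone-correct, since clone correction alone leaves redundant columns intact.
5. Run poppr's `ia` with 999 permutations on the retained columns, because its shuffling assumes that they can be inherited independently.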